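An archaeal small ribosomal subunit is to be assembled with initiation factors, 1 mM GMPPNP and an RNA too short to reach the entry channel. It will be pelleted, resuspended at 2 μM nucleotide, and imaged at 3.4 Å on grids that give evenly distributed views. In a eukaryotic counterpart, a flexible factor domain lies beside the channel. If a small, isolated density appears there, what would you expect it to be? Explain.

Model answer: Distortion from preferred orientation is unlikely, because the views are evenly distributed.

The significant feature is that a groove built to grip a polymer is left bare in a concentrated solution of something like its monomer. The monomer can use some of the same contacts, and may persist after the solution is replaced, through carryover or slow release. The final recipe is thus an incomplete list of candidates.

Here the groove is the entry channel and the monomer is GMPPNP. Copying the eukaryotic assignment could credit archaea with a factor contact they lack.

The first candidate is therefore GMPPNP left from assembly, notwithstanding the nominal 500-fold dilution. This is a suspicion, drawn from limited evidence in mammalian ribosomes. To check it, size the density against a known nucleotide in the map, remembering that even a 70-residue domain is some sixteen times heavier than GMPPNP. Fit the nucleotide, looking for a stacked base and suitably neutralised phosphates, then compare other additives by half-map validation. Omitting GMPPNP, if assembly allows, should abolish the density. A successful fit should be reported as consistent with GMPPNP and probably caused by reconstitution at 1 mM, with no mechanism attached.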